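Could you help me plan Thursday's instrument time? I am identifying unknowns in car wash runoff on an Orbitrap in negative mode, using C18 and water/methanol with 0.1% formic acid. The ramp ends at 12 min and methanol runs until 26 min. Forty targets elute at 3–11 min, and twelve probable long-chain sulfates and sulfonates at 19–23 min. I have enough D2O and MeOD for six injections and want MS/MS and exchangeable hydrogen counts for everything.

Give the twelve late targets a window of 10–26 min. Surfactants with a polar head and long apolar tail can come off the hold as much as 10 min earlier in D2O/MeOD, so copying their times could waste your injections. Expect sharper peaks around 12–15 min, although some may not move.

1. Start the forty gradient targets at ±0.4 min.
2. List precursors at the normal m/z plus (n−1) × 1.00628 for each plausible count n, isolating about 1 m/z. Use an inclusion list, since average signals roughly halve.
3. Spend the first deuterated injection on standards, including late surfactants, that you have also run normally. This matters because the shift is known from only one laboratory and column type.
4. Plot deuterated against normal retention, then narrow the gradient and hold windows separately.
5. Run the sample with full scans, confirming pairs by accurate mass, fragments and consistent homologue movement.

If a late target seems absent, search the earlier full-scan data before spending solvent on a longer run.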